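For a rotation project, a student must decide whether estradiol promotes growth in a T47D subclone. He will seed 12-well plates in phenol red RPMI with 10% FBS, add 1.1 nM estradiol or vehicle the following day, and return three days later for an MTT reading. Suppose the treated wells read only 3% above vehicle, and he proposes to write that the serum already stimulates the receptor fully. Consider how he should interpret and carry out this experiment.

**What would his quick conclusion get wrong?**

It treats a flat result as proof of saturation. T47D cells release something into unchanged medium that raises baseline growth and reduces the extra response to estradiol. Background estrogen may contribute, but the same cells can respond in the same serum once their medium is replaced daily.

**Would more estradiol, or fewer cells, solve the problem?**

Neither a higher dose nor daily re-dosing helps while the old medium stays in the well. Sparse seeding helps, but on its own the response can be slight and fade. Complete daily replacement removes the released material and increases the response, by an amount that varies among subclones.

**What should he do?**

He should seed about 10,000 cells/mL and, a day later, replace all the medium with fresh medium containing 1.1 nM estradiol or vehicle. Both groups need the same complete change on the next two days. Three days after first treatment, he should read MTT, confirm it with counts because MTT measures metabolism, and report growth relative to the daily changed vehicle wells.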